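Dear colleague,

Surface plasmon resonance is meant to time molecular binding by sensing mass on a chip. When antibody fragments are held there by a single small tag, antigen binding can apparently dislodge a few, for unknown reasons. The instrument registers their departure too, so the antigen seems to let go faster than it does.

Embryologists have a related difficulty when they pin fly tissue to its surrounding membrane with a laser. A pin made slightly too deep holds at first, then yields as the tissue pulls, probably because the bond is weaker. Development proceeds, and the supposedly blocked movement looks unnecessary.

In both, an attachment is trusted because it survived preparation, although its real test comes later. That brings me to your plan.

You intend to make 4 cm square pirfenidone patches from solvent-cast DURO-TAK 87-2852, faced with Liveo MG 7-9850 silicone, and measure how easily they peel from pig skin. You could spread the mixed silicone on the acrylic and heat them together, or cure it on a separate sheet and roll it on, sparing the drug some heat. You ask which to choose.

The join between silicone and acrylic is your tag or pin, and peeling is its real test. A laminate may look perfect yet leave its silicone on the skin, so that you record a splitting patch as easy removal. Cured gel probably releases from acrylic much as it does from skin, whereas liquid wets and anchors first.

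So take the first route, and protect the cure. Dry the matrix to under 1% residual solvent, starting with an hour at 80 °C, and let it cool. Mix the silicone 1:1, degas it and spread it within 30 minutes. Aim for 15–20 mg/cm², because 10 holds in some processes and fails in others. Cure at 80 °C for 20 minutes, which pirfenidone tolerates. Before making the batch, peel a few samples, and revisit drying, thickness and cure if any silicone smears or transfers.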